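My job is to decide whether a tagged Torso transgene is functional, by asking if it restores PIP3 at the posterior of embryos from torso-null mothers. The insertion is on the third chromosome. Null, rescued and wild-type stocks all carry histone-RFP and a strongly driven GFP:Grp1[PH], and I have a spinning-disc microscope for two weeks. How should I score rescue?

A rescue assay rests on its negative control, and mine assumes that a plentiful reporter loses its pattern once the input is removed. But a reporter left with little to bind may collect on other things, and then the floor of the assay can sit as high as its ceiling.

My floor is the null, in which this sensor keeps both poles bright and appears to cover more ground, possibly by binding other lipids. If I scored glowing poles as rescue, a dead transgene would pass. If I scored their intensity, a working one might seem to do nothing.

I need a measurement that separates null from wild type, and that means membrane-to-cytoplasm ratios in individual pole buds at the right moment. On modest evidence, nulls are lower at cycle 10 metaphase but indistinguishable 150 seconds before it.

I'll mount embryos posterior end down and collect 20 µm stacks at 60×, in 1 µm steps, every 30 seconds. After aligning on metaphase, I'll average the bud ratios for each embryo and plot the five minutes leading up to it. Rescue will mean a metaphase ratio above the null's by a Mann–Whitney test, with wild type showing how complete the recovery is.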